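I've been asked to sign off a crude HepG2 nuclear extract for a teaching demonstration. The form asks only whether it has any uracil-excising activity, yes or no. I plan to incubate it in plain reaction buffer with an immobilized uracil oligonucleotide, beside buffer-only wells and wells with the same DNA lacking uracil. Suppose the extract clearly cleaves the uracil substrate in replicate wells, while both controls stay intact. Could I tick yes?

My first thought is that this is the format in which HepG2 extract reads misleadingly low. Without competitor DNA it blocks excision from bound substrate, heavier loading makes that worse, and purified standards show nothing amiss. If I needed units per microgram or a ranking of batches, I would have 1 µg/ml herring sperm DNA in all samples and standards from the beginning. I would also need it before treating a blank result as absence of enzyme.

But the case I'm considering is clear cleavage, and the question is only whether any activity exists. A block takes signal away. It cannot create cutting that depends on uracil, so at worst the extract would be more active than it looks.

What could give me a false yes? A general nuclease would cut the uracil-free DNA too, and an unstable substrate would break down in buffer alone. My controls cover both.

Repeating a clear positive with competitor across several loads would use up extract without changing my answer. I'll run the plate as planned and, given clear cleavage with intact controls, tick yes.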